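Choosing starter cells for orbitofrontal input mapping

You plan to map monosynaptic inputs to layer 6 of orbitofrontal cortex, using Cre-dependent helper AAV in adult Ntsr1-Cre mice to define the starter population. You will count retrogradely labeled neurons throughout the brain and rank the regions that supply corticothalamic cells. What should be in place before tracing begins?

Verify the starters' layer, or the map could describe another population's inputs. In neighboring medial prefrontal cortex, labs variously find mainly layer 6 corticothalamic cells or layer 5a cells innervating accumbens. Neither pattern can be presumed for orbitofrontal cortex.

Identify your founder. Inject a Cre-dependent reporter into orbitofrontal and motor cortex in two or three mice. Immunostain the reporter, define layers with calbindin, Ctip2 and FoxP2, and inspect thalamus and striatum, including accumbens. Begin tracing if labeling is chiefly layer 6 and thalamic. If it isn't, screen FoxP2-Cre identically as the replacement.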